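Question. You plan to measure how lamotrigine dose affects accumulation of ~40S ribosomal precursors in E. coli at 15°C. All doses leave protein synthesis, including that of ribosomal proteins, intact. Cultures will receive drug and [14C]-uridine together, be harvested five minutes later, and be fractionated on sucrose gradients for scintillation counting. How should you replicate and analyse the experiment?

Model answer. A shortage of ribosomal proteins would ordinarily be the first concern, but these doses spare their synthesis. The measurement does assign identity from migration, and unrelated species that migrate together inflate such estimates. Thus an unexplained background band on nonreducing leaf immunoblots, probably Rubisco, can be taken for a complex of the target protein.

The equivalent here would be the 40S particle that can follow about six hours in vancomycin, possibly through lysis. To interfere, such damage would need time to develop and would have to contribute to the signal. Five minutes is only about 1% of a doubling, and the label marks new RNA, leaving any debris from old ribosomes uncounted. Lamotrigine's particles already form within this interval.

The ordinary analysis therefore serves. Split each of at least three independent cultures among vehicle and all doses, staggering additions to keep exposures equal. Express counts in a fixed 40S window as a fraction of total gradient counts, and plot this against dose, with variation between cultures.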